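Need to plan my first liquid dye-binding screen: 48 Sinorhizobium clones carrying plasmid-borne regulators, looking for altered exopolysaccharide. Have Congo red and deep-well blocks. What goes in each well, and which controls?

I'd put 1 mL of defined mannitol medium, such as MOPS-buffered mannitol glutamate with biotin, in each 2 mL well, with 40 µg/mL Congo red from a stock in water, inducer if needed, and washed cells at OD600 0.05. Keep phosphate and nitrogen constant, since both strongly affect exopolysaccharide. Grow the precultures in TY with selection. If that's gentamicin, leave it out of all assay wells, because it can precipitate the dye and mimic binding. Related drugs such as neomycin might too, so test any other antibiotic in cell-free dye medium before including it.

Each block can hold all 48 clones plus controls. Include six scattered empty-vector wells as your baseline, and three each of the plasmid-free parent (always without antibiotic), cell-free dye medium and dye-free medium. If you can get them, add an exoY mutant as a succinoglycan-negative control and an exoR or exoS overproducer. Use spare wells for 0 to 40 µg/mL standards. Run three blocks from independent precultures with positions shuffled, each with a dye-free twin for OD600.

Shake under breathable seals at 30 °C for two to three days. Spin at about 4,000 g for 20 minutes, if the blocks allow, and promptly read 150 µL of supernatant at 490 nm. Mucoid cultures pellet poorly, so check for haze at 700 nm and respin those in a microfuge. After blank subtraction, the fraction bound is one minus the ratio of sample to cell-free dye control. Normalise to growth and compare with empty vector in the same block, treating poor growers separately.

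Pilot the controls first, checking that they separate and that cell-free wells give no red pellet. Congo red mainly reports cell-associated material such as cellulose-like glucans, whereas much of the succinoglycan and galactoglucan stays in solution and can be missed. I'd therefore also spot every clone on agar with 0.02% Calcofluor, scoring UV fluorescence for succinoglycan and noting mucoidy. Confirm hits with fresh transconjugants, a plasmid retention check and an anthrone assay on ethanol-precipitated supernatant.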